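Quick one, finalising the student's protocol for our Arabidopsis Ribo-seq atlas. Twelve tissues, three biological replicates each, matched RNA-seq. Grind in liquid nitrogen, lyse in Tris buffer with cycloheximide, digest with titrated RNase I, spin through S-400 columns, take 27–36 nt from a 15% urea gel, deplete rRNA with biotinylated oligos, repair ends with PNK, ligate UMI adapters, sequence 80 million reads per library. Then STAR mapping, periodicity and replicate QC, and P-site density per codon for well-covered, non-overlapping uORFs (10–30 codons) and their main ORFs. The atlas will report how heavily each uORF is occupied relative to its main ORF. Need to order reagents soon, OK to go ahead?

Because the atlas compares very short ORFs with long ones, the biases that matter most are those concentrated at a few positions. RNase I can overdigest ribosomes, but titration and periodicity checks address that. The gel window keeps the usual footprint, but does every ribosome leave one that long? With a vacant A-site, RNase I can trim the fragment to roughly 21–25 nt, and cycloheximide at lysis cannot be assumed to eliminate that state. Ribosomes awaiting a tRNA at the start codon, or a release factor at the stop, could therefore be discarded. Those positions weigh heavily in 10–30 codons and little in a long ORF, so relative uORF occupancy would probably be understated. The surviving reads would still be periodic and reproducible.

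The bias could be small, and the share of short footprints differs between labs, so it needs measuring in these libraries. Order the reagents, but widen the cut to about 20–38 nt. Then compare each ratio with and without the periodic short reads, assigning P-sites separately by length.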